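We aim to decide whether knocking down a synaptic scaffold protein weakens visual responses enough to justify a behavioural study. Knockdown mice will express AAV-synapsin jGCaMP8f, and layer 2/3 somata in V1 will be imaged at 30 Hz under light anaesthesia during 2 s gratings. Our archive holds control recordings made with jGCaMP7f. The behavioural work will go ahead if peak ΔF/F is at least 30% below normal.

**Reference group.** Normal will be defined by new control mice expressing 8f, recorded with the same gratings and frame rate. In this preparation 8f gives roughly 0.4 times the 7f peak, despite its larger single-spike response. Against the archive, a knockdown with no effect would appear to cut responses by about 60% and trigger the behavioural study.

**Primary outcome.** We will take each cell's peak ΔF/F at its preferred grating and calculate the 75th percentile across all cells in each mouse. Baseline definition, neuropil correction and cell inclusion will be identical between groups.

**Secondary outcome.** Cells will count as responsive if a one-way ANOVA shows increased fluorescence during stimulation at P < 0.01. This criterion gives similar responsive fractions with 8f and 7f, so it replaces any amplitude floor from the archive.

**Decision.** We will calculate the reduction as 1 − (knockdown mean ÷ 8f control mean), using the per-mouse values. Behavioural work will proceed if that reduction is at least 0.30.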